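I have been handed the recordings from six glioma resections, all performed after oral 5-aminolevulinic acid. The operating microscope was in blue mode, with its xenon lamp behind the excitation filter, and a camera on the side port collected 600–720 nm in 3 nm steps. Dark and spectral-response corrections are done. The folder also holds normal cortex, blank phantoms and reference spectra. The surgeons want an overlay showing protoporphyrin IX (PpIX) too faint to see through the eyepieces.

The natural first move is to unmix PpIX over a non-increasing background, since tissue autofluorescence declines here. But my source is a white lamp. Whatever escapes its filter reflects off the cavity, rises toward the red and survives both corrections. Some pixels could slope upward, and forbidding that would push the mismatch into my amplitudes and residuals.

I will therefore fit a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60. Only a and the photoproduct weights cₖ must be nonnegative. The slope can go either way.

Blood changes the detection limit too much for me to use one cutoff. From each pixel's residual variance s² and the design matrix A, I will calculate s²(AᵀA)⁻¹ and then h, the 99.99% confidence half-width of a. Opacity will be max(0, 1 − h/a), or zero when a is zero.

I need to examine residuals in blanks, cortex and glare before considering curvature. I suspect the constrained fit underestimates weak PpIX, but that is only an inference, so I will add known signals to blanks and refit both ways.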